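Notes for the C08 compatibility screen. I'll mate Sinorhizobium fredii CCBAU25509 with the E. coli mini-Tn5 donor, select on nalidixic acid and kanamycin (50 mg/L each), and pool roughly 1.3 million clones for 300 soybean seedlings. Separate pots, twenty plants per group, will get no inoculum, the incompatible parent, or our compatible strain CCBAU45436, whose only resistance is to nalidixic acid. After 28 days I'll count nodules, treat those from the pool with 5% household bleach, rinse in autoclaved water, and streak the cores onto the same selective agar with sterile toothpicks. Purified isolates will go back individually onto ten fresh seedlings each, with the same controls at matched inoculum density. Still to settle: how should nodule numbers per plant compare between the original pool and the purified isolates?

The comparison depends on how many cells in each inoculum can nodulate C08. If incompatibility can be relieved by losing a function, such as type III secretion or a recognised effector, perhaps one insertion in a thousand will qualify, as a rough estimate. Those mutants meet the roots among a large excess of incompatible cells, whereas a purified isolate supplies compatible cells at every susceptible site.

Could the pool still saturate nodulation? Rare mutants would have to secure dozens of infections per plant while their neighbours trigger defence, which seems unlikely, although a heavy inoculum could narrow the gap. Stray CCBAU45436 could also produce nodules, but kanamycin should prevent its recovery, and the uninoculated pots would reveal widespread contamination. An occasional isolate may be an incompatible passenger or escape, which your retest will expose.

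You should therefore expect sparse, uneven nodulation from the pool, probably zero to a few nodules per plant, and clearly more from true purified mutants, on most or all ten seedlings. The best may approach CCBAU45436, while the parent should give few or none and uninoculated plants none. That increase would demonstrate heritable compatibility, although attributing it to the Tn5 insertion requires reconstruction or complementation.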